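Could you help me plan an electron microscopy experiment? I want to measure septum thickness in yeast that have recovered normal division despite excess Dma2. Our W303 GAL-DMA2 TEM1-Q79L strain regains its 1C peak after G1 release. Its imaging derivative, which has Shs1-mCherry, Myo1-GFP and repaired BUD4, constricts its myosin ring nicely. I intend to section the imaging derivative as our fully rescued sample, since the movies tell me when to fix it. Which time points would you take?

First establish that the strain you will section divides. Your cytometry describes cells with truncated Bud4, while your movies describe cells with the full protein. Hyperactive Tem1 can restore septin clearance and growth in both, yet leave division incomplete after BUD4 repair. You could end up presenting defective necks as fully rescued ones.

1. Assemble control, GAL-DMA2, TEM1-Q79L and double strains with each BUD4 allele, all with the same markers. Keep the native truncation, because a deletion can itself permit septin clearance.
2. Add galactose 30 minutes before G1 release and follow DNA content in all eight into the second cycle. Returning 1C means division, whereas accumulating 4C means replication without separation. Spot all eight as well.
3. Film the four repaired strains and at least the truncated defect and double strains every two minutes. Score clearance and constriction separately, counting septin loss even without splitting.
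4. Confirm the unsuppressed defect and interpret the assays within each allele.

Then fix both double strains, with their controls, during and after constriction, timing each from its own movies. Constriction without 1C recovery would point your microscopy toward faulty septation or separation.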